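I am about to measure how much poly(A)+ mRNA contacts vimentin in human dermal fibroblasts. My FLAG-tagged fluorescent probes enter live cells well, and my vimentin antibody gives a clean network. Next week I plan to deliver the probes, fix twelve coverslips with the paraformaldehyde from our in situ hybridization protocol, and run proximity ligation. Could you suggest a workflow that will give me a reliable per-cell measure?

Fix in methanol for 10 minutes and permeabilize in acetone for 2 minutes, once the cells have had 15 minutes in growth medium after delivery. Undiluted solvents at −20 °C and three PBS washes are standard.

Your in situ protocol has to hold RNA for later hybridization. Here that step is over, so vimentin takes priority. Compared with solvents, 1% paraformaldehyde gives less ligation signal, even in BRB80, and offers no detectable gain in probe retention. Crosslinks may obstruct antibodies or enzymes, although this is unproven.

Begin antibody titration at two to twenty times your usual dilution. From whole-cell stacks, report puncta per probe volume and the percentage of probe volume overlapping ligation signal. Roughly a tenth is a reasonable expectation, as a relative index.

Little is known about other antibodies or 4% paraformaldehyde, so compare your two protocols twice, on about 30 cells each. Judge the puncta, since ordinary staining may look the same, and check probe volume. Under either protocol, untagged probes or 4 hours in 6 mM acrylamide should leave almost no signal.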